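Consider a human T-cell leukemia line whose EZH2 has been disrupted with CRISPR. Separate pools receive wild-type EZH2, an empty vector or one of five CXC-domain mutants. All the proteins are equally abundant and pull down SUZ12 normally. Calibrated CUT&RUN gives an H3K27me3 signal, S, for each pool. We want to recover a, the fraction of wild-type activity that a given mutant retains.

Model each signal as background plus catalysis: S_mutant = B + aW and S_WT = B + W. Solving requires B.

EZH1 can rise after knockout and subside upon rescue, regardless of catalysis. Empty vector then gives B + C, where C is the apparent compensation. Using it yields (aW − C)/(W − C), which underestimates any impaired mutant.

A catalytically dead rescue gives B itself, so make one and compute a = (S_mutant − S_dead)/(S_WT − S_dead).

Only correlation in one line ties C to EZH1. Measure yours as S_empty − S_dead.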